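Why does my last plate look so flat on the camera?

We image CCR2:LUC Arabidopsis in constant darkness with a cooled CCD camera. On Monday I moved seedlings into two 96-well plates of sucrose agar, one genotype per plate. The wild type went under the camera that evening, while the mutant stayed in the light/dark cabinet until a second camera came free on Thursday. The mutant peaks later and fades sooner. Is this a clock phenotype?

Best answer: Comparing the plates directly seems natural, but it confounds genotype with waiting. Extra light/dark cycles in the wells can increase damping and failed fits in darkness, and delay phase by roughly an hour each. Your mutant had three.

Repeat with staggered sowing, entrain on growth plates, and load each genotype at the same age, just before its starting dusk. Report failed fits, and count each as 1 when averaging relative amplitude error, so that the weakest seedlings stay in the comparison. Evidence for this effect is limited, so check it with age-matched wild type that also waits three days.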